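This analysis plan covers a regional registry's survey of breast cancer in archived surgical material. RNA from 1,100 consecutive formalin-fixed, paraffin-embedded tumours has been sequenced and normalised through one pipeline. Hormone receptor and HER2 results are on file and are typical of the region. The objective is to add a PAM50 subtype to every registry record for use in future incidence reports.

Conventional centring uses medians from a random, receptor-matched subset. Even large subsets leave about one assignment in twenty varying between runs, since many tumours lie between centroids. We will therefore use it only for provisional grouping. Across all specimens, we will average each gene's log2 expression within each provisional subtype, then average those means equally so that common subtypes cannot dominate. Final assignments will use the original values minus this reference. We anticipate about 1% variation, but evidence in fixed tissue is thin, so we will compare ten independently seeded runs.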